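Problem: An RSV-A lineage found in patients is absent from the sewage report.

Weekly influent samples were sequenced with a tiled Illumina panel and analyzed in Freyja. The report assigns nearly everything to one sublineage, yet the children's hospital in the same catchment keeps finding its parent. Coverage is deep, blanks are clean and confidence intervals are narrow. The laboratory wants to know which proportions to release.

Likely cause: Freyja describes each lineage with a single barcode, while circulating viruses have acquired further mutations. If local members of the parent share some with the sublineage, the fit can credit their reads to it. Resequencing and bootstrapping reuse those barcodes, so neither exposes the error.

Remedy: Estimate individual genomes, called haplotypes, before totaling lineages.

1. Obtain a complete, lineage-labeled RSV-A mutation-annotated tree that includes this season and inferred ancestors.
2. Give WEPP the tree, reads, primer positions and reference genome. It places reads on the tree, selects candidate haplotypes and fits their proportions to the allele frequencies.
3. Add those proportions into two groups, the sublineage with its descendants and the remainder of the parent.
4. If haplotypes that your reads cannot distinguish fall in both groups, release one combined figure.

Verification: Compare with the hospital's proportions, allowing for reporting lag. The improvement may be small if local RSV diversity is poorly represented in the tree, so also check recovery from simulated mixtures of recent patient genomes.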